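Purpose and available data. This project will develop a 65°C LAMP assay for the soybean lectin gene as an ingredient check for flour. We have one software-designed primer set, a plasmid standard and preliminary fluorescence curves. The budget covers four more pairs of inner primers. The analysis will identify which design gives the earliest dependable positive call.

Because conventional 20-22 nt stems can be slower or noisier than shorter ones, we will shorten F1c and B1c together from their 5′ ends. Targets will be approximately 17 nt (stem Tm 57°C), 15-16 nt (52°C), 14 nt (47°C) and 12 nt (40°C), with everything else fixed. All four pairs will be tested, since the optimum differs among sets and performance varies irregularly with length. After 90-minute replicate runs, each pair will be graded on its worst no-template control. The quickest pair within the cleanest grade will advance to validation in flour extract.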